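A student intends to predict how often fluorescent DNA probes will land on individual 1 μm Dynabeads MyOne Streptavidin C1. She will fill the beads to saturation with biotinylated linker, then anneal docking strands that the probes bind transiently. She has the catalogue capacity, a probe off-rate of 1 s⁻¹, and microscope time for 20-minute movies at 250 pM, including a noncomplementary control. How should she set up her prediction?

**Can catalogue capacity supply the site number?**
No. Imaging finds roughly a thousandth as many accessible sites on this preparation, so she would greatly overpredict landings.

**How does she obtain it?**
She merges consecutive-frame detections into events and subtracts control background. Dividing by on-rate (10⁶ M⁻¹ s⁻¹, from DNA origami), concentration and duration means dividing by 0.3. She then simulates binding, adjusting the site number until each bead's event count is reproduced.

**What enters her prediction?**
Slower binding or missed events would lower this count, so she uses it paired with that same on-rate.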